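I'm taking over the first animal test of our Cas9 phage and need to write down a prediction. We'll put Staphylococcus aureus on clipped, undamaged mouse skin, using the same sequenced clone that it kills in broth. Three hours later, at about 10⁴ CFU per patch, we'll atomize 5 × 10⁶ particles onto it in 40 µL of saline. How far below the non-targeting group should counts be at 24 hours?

The usual fear is that the colonizing strain lacks the receptor or target sequence, but this is the very clone that's susceptible in broth.

What does change is the cells' surroundings after dosing. We're sending in genetic instructions and then leaving the recipients exposed to room air. Wherever an effect has to be transcribed and translated into being, water loss can interrupt it even after flawless delivery.

For us, the saline will be gone in something like 15 minutes, while Cas9 killing takes hours. So my prediction for the plan as written is little or no difference between groups, despite 500 particles per bacterium. Lack of expression is probably the reason, although poor retention or contact could contribute. I can imagine us spending months on new guides when the present one is fine.

I'll ask to switch to hydrogel, which keeps the patch moist and can give a real reduction at the same dose. The evidence is too slim for me to promise its size. I need a sterile aqueous gel with no antimicrobial additives, tested against our phage and clone. For each mouse I'll fold 10 µL at 5 × 10⁸ particles/mL into 40 µL, with non-targeting and gel-only groups made up likewise. Animals will wake singly, away from loose bedding. If counts still don't fall, I'll check how long the patches stay wet before touching the dose or guide.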